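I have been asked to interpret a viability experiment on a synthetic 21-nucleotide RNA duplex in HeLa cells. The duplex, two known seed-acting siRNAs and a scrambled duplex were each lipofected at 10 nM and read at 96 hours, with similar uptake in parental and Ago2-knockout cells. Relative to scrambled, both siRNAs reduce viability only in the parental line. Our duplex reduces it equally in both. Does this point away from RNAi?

Seed repression can run through Argonautes other than Ago2, so a knockout is informative only when comparably delivered controls stop working. I would worry if we were judging a vector-expressed RNA against transfected siRNAs, since expressed RNAs can stay active where those fail. Reports of that are mixed, and it needs checking in each system.

Here, everything was lipofected at one dose and read together. The controls already match, and both lost activity. I will report evidence against RNAi for our duplex in these cells, with no need for shRNA vectors.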